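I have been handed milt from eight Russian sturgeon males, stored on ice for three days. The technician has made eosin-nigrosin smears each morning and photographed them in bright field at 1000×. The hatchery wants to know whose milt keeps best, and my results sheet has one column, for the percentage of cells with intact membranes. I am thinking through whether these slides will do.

Eosin and Diff-Quik can swell this species' sperm heads, and staining briefly enough to avoid that leaves tails hard to see. If I needed head and tail dimensions, I would make new smears with Spermac. My sheet asks only about membrane integrity, though, which depends on whether dye entered the cell. Size plays no part in that score, so eosin-nigrosin is suitable. I will use the existing slides, count white heads as intact and pink heads as damaged, and report 100 × intact / total for each male on each day.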